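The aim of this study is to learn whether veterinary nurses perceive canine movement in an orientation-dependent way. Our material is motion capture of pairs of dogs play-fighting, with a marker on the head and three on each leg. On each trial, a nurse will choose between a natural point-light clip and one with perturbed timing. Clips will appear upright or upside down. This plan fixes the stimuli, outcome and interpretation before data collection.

The primary condition will desynchronize the three joints within each leg. With human figures, this makes inverted thresholds about double the upright ones, whereas shifting intact limbs leaves them about equal. Intact limbs plausibly keep both alternatives looking like bodies, so inversion degrades them similarly. Relying on whole-leg shifts could therefore make us wrongly conclude that orientation is irrelevant for dogs.

All figures will be headless and have three randomly chosen legs. Natural and perturbed segments will be sampled independently, with duration S of 1.5 seconds and enough recording on either side for shifting. Strength will be k = (W − S)/S, where W spans all shifted segments. For each perturbed figure, three offsets will be drawn uniformly between −kS/2 and +kS/2. Each leg will receive all three, allocated to its joints in a fresh random order, so that the legs share one mean offset. A joint will be drawn where it was recorded at time t plus its offset.

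Half the trajectories will be visible at once, with dots reassigned asynchronously after about 120 milliseconds to hinder tracking. Inversion will apply to both alternatives. Separate staircases will vary k for each orientation, and the outcome will be each nurse's fitted 75 percent correct threshold for inverted clips divided by that for upright clips.

A control will give one offset to each whole leg, matching the total perturbation. It will use the same full duration, because whole-limb discrimination needs more than twice the viewing time. A difference between schemes that persists under inversion will prompt a search for low-level cues or mismatched scrambling.

The expected ratios, near two for the primary condition and near one for the control, rest on limited evidence from displays of two humans fighting. We will pilot both schemes with the dog recordings and with a human fight before interpreting any absent cost.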